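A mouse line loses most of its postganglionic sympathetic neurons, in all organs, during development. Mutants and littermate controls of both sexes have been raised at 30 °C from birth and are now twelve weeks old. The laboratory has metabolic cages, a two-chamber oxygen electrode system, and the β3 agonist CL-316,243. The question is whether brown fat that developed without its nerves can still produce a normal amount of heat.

Start with what the calorimeter records:

`energy expenditure (EE) = rest + cold defense + movement and handling + drug response`

CL stimulates fat directly, but fat can burn only the oxygen it receives. Roughly,

`drug response = min(tissue capacity, rate supported by oxygen delivery)`

The customary pentobarbital removes movement, but it also depresses the heart and lungs. Controls can compensate, while these mutants probably cannot. The assay may then report capacity in one group and delivery in the other, producing a large deficit with normal fat. Neither equal dosing nor saline subtraction lifts that ceiling. The mice must therefore be measured awake, with the other terms handled separately.

1. To minimize cold defense, weigh each mouse and cage it alone at 33 °C.
2. To approach rest, record about 90 minutes of acclimation.
3. To measure handling, inject saline. Let EE settle for one common interval chosen from pilot traces.
4. Inject CL at 1 mg/kg subcutaneously and record for about three hours.
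5. Average a common window, initially 40–180 minutes, that excludes both injection spikes. Subtract the settled baseline.
6. Fit `induced EE ~ genotype * sex + body mass`, compare genotypes within each sex, and check whether activity explains any gap.

Delivery could still limit an awake mouse, so next remove the circulation altogether. Digest fresh brown fat with collagenase and record steady respiration at baseline and after successive additions of 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP. Run genotypes side by side, then swap chambers. Report basal and basal-normalized rates. Because normalization discards tissue quantity, also measure depot mass, UCP1, and respiratory chain proteins.

A whole-animal deficit with normal tissue points outside brown fat. This check matters because evidence for the anesthetic bias is limited, and its circulatory explanation has not been tested directly.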